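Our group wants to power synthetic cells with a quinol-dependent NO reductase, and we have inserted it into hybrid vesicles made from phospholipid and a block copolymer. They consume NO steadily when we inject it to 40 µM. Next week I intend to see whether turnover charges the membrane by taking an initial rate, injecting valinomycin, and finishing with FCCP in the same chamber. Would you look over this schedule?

I would spend the first day on detergent-solubilised enzyme. Valinomycin can act on the reductase itself, so your sequence could make a well-charged membrane look uncharged. Nobody should assume this applies to every homologue, which is why you need the check. Measure turnover with valinomycin, FCCP, CCCP and your intended mixture at working doses, and divide each rate by the solvent control. Without a sealed compartment, a drop indicates direct inhibition.

Then uncouple fresh vesicles using just a protonophore that scored near 1. CCCP at 10 µM is a reasonable start if it passes. Avoid correcting numerically for an inhibitor, since its partitioning into your hybrid membranes may differ from that into micelles.

Replace the sequential injections with separate coupled and uncoupled runs, each followed to zero NO. Take uncoupled rate / coupled rate where both pass the same concentration, around 5–10 µM. At 40 µM, substrate inhibition may conceal the difference.

A repeatable doubling supports charging if it survives a change of donor and is absent with a cytochrome c-dependent NO reductase. If nothing changes, measure the potential directly.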